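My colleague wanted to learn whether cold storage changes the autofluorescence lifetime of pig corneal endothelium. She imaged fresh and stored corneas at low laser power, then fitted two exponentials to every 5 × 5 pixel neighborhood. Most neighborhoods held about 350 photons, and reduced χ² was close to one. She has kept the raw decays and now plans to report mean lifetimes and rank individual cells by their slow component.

The ranking needs replacing, and the mean lifetimes need checking. A few hundred photons leave the end of a decay nearly empty, so a fit can come out short while its χ² looks fine. Pooling each cell's photons before fitting may therefore lengthen her lifetimes, possibly by revealing the slow tail. Even then, a single cell's slow component is likely to repeat too poorly for ranking.

I recommend the following reanalysis.

1. Outline cells in the clearest channel, smoothing only the copy used for outlining. Align any dimmer channels by shared features and reuse the mask.
2. Add the raw histograms within each complete cell, leaving out a one-pixel border.
3. Fit two exponentials by maximum likelihood wherever the sum reaches 300 photons. Calculate τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.
4. Subtract each cell's average neighborhood lifetime from its pooled lifetime, and report these paired differences.
5. Randomly thin the cell histograms to about 350 photons and refit. If scarcity causes the offset, τm should fall. Also try Bayesian fitting, because the offset can depend on the estimator.
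6. Compare cells by their phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t). Here h(t) is the cell's histogram and ω is 2π times the laser repetition rate. Reserve fit components for image averages.
7. Assess repeatability with opposite scan directions and repeat recordings. Values should survive a one-pixel mask shift, whereas a 90° rotation should destroy agreement.

Fresh and stored tissue must go through the same analysis, or a processing offset could pass for a storage effect. The sample size should reflect variation between animals.

Evidence in tissue is thin and laboratories disagree, so her own paired differences must decide how much this matters in cornea.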